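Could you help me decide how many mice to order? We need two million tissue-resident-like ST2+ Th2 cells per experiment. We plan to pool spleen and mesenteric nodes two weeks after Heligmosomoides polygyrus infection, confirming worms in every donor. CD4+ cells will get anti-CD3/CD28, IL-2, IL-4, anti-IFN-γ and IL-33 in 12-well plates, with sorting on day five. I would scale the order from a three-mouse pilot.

Failed infections are the obvious threat to such an estimate, but checking each donor for worms covers that.

I am more concerned that your pilot repeats in the dish a step already completed in the animal. Cells change their requirements as they differentiate, so an early stimulus may be useless or obstructive later. Any calculation based on that culture then inherits its inefficiency.

Your donors supply the priming, and anti-CD3/CD28 stimulates the same receptor again. In this model it reduces both the proportion and the absolute number of ST2+ Th2 cells, and IL-33 restores only a little. Nobody knows the mechanism. You could see plenty of GATA3+ cells, judge the pilot healthy, and order more animals than you need.

Run the pilot without the stimulating antibodies, because IL-2 and IL-33 are sufficient. Seed total CD4+ cells in uncoated wells, 1.2 mL at 0.5 million/mL in complete RPMI, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Leave out IL-4 and anti-IFN-γ. For more cells, add IL-25 and TSLP together at 25 ng/mL each, accepting a less well characterized product. Neither helps singly. On day five, count GATA3+ST2+FOXP3− cells per donor, allow for sorting losses, and divide your two million by that figure.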